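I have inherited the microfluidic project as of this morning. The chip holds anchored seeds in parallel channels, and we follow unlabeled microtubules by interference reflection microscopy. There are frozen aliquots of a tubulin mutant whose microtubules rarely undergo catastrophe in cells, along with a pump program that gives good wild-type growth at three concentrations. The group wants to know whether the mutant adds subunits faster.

Reusing that program could mislead me, since a mutant this stable might polymerize in the reservoir. My first channels should carry mutant alone, stepping down far past the point where wild type stops growing. If it works only down there, I'll plot speed against concentration for each protein and compare fitted slopes. If no channel works, I'll mix the two equally and run pure wild type alongside at identical totals, picking totals whose wild-type half gives no growth alone. That fallback is little tested, so the half-strength control gets its own channel.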